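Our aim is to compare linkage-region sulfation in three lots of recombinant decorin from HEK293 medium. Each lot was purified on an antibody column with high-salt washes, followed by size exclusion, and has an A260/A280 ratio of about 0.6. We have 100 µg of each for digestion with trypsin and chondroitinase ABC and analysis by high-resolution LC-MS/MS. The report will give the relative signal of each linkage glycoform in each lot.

We will use the standard digestion and hexasaccharide search. A nuclease step is needed when anion exchange concentrates nucleic acids from medium together with the glycosaminoglycans, since these can inhibit chondroitinase and leave mainly octasaccharides. These lots were captured by antibody, and their absorbance ratio is that of protein essentially free of nucleic acid. Hexasaccharides are therefore the expected product.

1. We will divide each lot into three equal aliquots and process them together, so that preparation variability can be estimated. A buffer blank will accompany them.
2. Each aliquot will be reduced, alkylated and digested with trypsin. After inactivating the protease, we will exchange the glycopeptides into lyase buffer at pH 8.0 by ultrafiltration.
3. Chondroitinase ABC will be added at the supplier's recommended dose for overnight incubation at 37 °C. All aliquots will receive the same enzyme batch.
4. Desalted digests will be injected in random order under identical, gentle source conditions, because sulfate is easily lost during ionization.
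5. The search will allow 993.2809 Da on serine, with 79.9568 Da for each sulfate and 291.0954 Da for sialic acid. Shorter remnants and linkage phosphorylation will be included as usual.
6. Assignments will require an accurate precursor mass and both peptide and glycan fragments. Sulfate and phosphate are very close in mass, so those spectra will be reviewed by hand, and unresolved cases will be labeled ambiguous.
7. For each glycoform, we will add the peak areas of its charge states, adducts and co-eluting sulfate-loss ions, then divide by the total linkage glycopeptide signal.

The report will present each lot's mean and spread, and differences between lots will be judged against the variation among aliquots. Values will be described as signal fractions, since glycoforms may ionize differently.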